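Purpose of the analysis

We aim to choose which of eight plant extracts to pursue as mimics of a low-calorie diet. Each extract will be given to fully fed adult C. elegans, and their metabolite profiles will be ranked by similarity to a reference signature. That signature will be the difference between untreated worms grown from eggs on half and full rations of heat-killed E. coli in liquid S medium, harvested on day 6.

Every rank depends on the reference comparing adults with adults. In liquid, larvae given half of a sufficient heat-killed ration can become dauers, even though live food tolerates far greater dilution. The support for this is informal bench experience, but an affected reference would favor extracts that imitate larval arrest, and normalizing to protein would not repair it.

We therefore amend the reference cultures. All larvae will receive a proven full ration. After confirming adulthood at about 72 hours, we will wash the worms and assign them to full or half food. Offspring will be removed before harvest.

Samples restricted from hatching will be admitted only to a secondary analysis, and only after larvae have been shown to mature on that ration and food batch. That check will use triplicate wells of 25–50 eggs per ration, adult counts on days 3–5, and 1% SDS to confirm dauers.

For each metabolite, the reference value will be log2(half-ration adults/full-ration adults). We will correlate each extract's log2 changes from vehicle with these values and advance the two highest-ranking extracts.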